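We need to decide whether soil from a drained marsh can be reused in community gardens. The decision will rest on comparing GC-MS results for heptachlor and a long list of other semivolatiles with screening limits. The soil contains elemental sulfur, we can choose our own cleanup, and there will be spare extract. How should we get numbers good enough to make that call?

The customary choice is tetrabutylammonium sulfite, prompted by EPA's copper powder warning, but its losses could make contaminated soil pass. In clean solvent, fewer semivolatiles recover poorly with coarse, acid-activated, rinsed copper, and roughly 80–90% of heptachlor survives overnight refrigeration with it. Try those granules first, adding them until they stop darkening, then chilling overnight. Their performance in soil extracts is unproven, so spike yours near the limits beforehand and subtract the treated, unspiked result. Use copper for the reuse decision if recovery is sufficient and sulfur is removed. Otherwise, compare sulfite and choose the better performer.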